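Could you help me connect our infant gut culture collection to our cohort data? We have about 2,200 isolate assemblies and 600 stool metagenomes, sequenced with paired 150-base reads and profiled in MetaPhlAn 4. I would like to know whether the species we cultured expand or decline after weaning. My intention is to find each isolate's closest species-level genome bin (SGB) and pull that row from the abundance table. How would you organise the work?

Treat the closest SGB as provisional until you have seen what MetaPhlAn calls the organism. It detects marker genes, and can report a whole bin's isolates under another SGB even when the database releases match. Your lookup would then give those isolates false absences or the wrong weaning trajectory.

First, run FastANI against the SGB centroids from the release behind your profiles, substituting a representative wherever there is no centroid. Accept the best hit provisionally if average nucleotide identity (ANI) exceeds 94% and matched fragments exceed 30% of total query fragments. These are working cutoffs for gut bacteria.

Second, select all the failures and a random handful from every assigned bin. Include bins with excellent matches, because high ANI does not establish which markers will be detected. Three to five per bin is a reasonable start, though that number is untested.

Third, simulate paired 150-base reads from each selected genome separately, at tenfold coverage with ART's HiSeq 2500 model. Profile them using exactly the cohort's MetaPhlAn version, database and settings. Expect one dominant SGB, and investigate several substantial hits as possible contamination or ambiguous markers.

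Fourth, cross-tabulate the two sets of labels. This is the decisive step. Keep agreements, and where every tested member receives the same alternative, relabel the entire bin, including untested members. If results are mixed, profile all members and decide one by one. Rescue ANI failures with their MetaPhlAn label, excluding only genomes that neither route assigns.

Fifth, save both labels and your final choice. Join on the identifier exactly as printed, including any group suffix.

Finally, revisit bins that you cultured often but never see in the infants' profiles. If an isolate's own simulated reads go undetected, its abundance is unknown and should not be entered as zero. The new labels make your datasets compatible without settling which taxonomy is right.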